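Dear friend,

Half an hour of inducer can leave a bacterial memory switch off at the customary dose, yet flip it at five times that dose, probably by disabling its repressor faster. Similarly, a vector that triggers fluorescence in hippocampal neurons must be far less dilute to light up Purkinje cells. In either case, a recipe made for favourable circumstances conceals a real capacity elsewhere. Now to your experiment.

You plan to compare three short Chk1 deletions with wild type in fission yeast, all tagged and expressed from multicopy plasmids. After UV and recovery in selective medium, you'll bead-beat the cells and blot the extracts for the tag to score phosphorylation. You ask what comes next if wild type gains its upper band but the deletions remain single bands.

The direct blot is your customary recipe, and the deletions are your Purkinje cells. Multicopy expression cuts the fraction of Chk1 that shifts, so a further reduction can leave phosphorylation unseen, and you would wrongly declare the deleted regions indispensable. The analogies might tempt you to raise the UV dose, but the known remedy here is to improve what you can detect.

Single bands don't establish that the proteins are unphosphorylated, however good wild type looks. Immunoprecipitate each from about 10 mg of extract and run two blots, one for phospho-S345 and one for the tag. Carry untreated cells, wild type, S345A and empty vector through too. Score even a weak, reproducible induced band as positive, and leave any blank unresolved until the controls behave and recovery matches wild type.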